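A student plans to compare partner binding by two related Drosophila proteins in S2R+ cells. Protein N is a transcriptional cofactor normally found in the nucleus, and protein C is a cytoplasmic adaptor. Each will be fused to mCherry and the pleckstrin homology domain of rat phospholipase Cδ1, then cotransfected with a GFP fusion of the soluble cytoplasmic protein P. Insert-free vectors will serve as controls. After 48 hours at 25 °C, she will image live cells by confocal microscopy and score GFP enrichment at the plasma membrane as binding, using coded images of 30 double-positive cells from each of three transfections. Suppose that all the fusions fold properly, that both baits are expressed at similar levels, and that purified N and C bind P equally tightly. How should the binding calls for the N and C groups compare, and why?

The C group should score as binding, whereas the N group will probably score weaker or negative, even though the two proteins bind P equally tightly.

The assay reports binding only if the bait reaches the plasma membrane. The pleckstrin homology domain binds the lipid PI(4,5)P2 reversibly, so the fusion continually exchanges between membrane and cytosol. Protein C has no competing destination. It should form a red rim and recruit P into a matching green one.

Protein N still carries whatever normally takes it into the nucleus. Molecules that leave the membrane can be imported and retained there, so much of this bait is likely to become nuclear over 48 hours. Little would remain at the membrane to recruit P, which would stay cytoplasmic or accompany N into the nucleus. Either outcome would be scored as no binding. The size of the shortfall depends on how strongly N is imported and retained. Similar total expression does not ensure similar amounts at the membrane, and neither coded images nor empty vectors correct this bias.

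She should inspect the mCherry channel first and treat cells without a red rim as uninformative, although N-dependent nuclear accumulation of P would itself suggest binding. For a fair comparison, she could give both baits a transmembrane anchor that leaves them facing the cytosol, or disable N's nuclear localization signal, and then confirm comparable bait levels at the membrane.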